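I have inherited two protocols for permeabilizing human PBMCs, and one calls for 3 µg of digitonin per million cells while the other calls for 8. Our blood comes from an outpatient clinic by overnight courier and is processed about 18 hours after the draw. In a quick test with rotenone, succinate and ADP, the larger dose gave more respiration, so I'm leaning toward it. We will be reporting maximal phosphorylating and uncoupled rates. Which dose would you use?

Your quick test cannot settle this. Under those conditions PBMCs respond to digitonin in two phases, and the dose producing the most respiration is too harsh for a full run. The harm appears later, when the uncoupled rate (E) fails to reach the phosphorylating rate (P). That has to be an artifact, because the electron transfer system has just shown that it can sustain P. I would suspect 8 is too much, but 3 needs testing too.

Start with blood from healthy volunteers, held for the same 18 hours under courier conditions. Sensitivity to digitonin grows during storage, so a dose chosen on newly drawn blood could be excessive for your shipments. Keep every sample within 24 hours.

Prepare separate 2 mL chambers, each holding at least 10 million cells, for 2, 3, 4, 5 and 6 µg per million. Deliver each dose together with pyruvate and malate, and wait roughly 15 minutes. Measure P after adding ADP, glutamate and succinate. Measure E by stepping up FCCP gently enough to avoid overshooting. If either protocol includes oligomycin, drop it or use no more than 50 nM, as it can depress E by itself. End with rotenone and antimycin A, and deduct that residual rate from P and E.

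The deciding step is to select the dose with E/P nearest 1 among those where both rates are still high. A ratio above 1 points to incomplete permeabilization, which keeps ADP out but lets FCCP in. A ratio below 1 points to overdose. If both rates have dropped compared with lower doses, reject that dose even if they agree perfectly.

The answer usually lies between 3 and 6, though that range has little independent support, so verify it across donors and for every lot. During the study, flag runs with E/P or P/E under 0.8 and disclose any you exclude. Rerun odd patient samples at neighboring doses, since disease can truly hold P below E.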